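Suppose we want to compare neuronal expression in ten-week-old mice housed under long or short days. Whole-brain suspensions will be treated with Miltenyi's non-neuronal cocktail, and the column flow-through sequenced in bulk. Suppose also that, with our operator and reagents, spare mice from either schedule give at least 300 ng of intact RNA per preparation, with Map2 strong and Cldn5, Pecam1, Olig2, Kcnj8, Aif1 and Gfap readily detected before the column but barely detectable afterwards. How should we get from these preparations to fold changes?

Begin with what a bulk library samples. Let f be the share of its RNA from non-neuronal cells, N a gene's relative abundance in neurons, and C its abundance in those other cells. The measured abundance is

M = (1 − f)N + fC.

The departure from the neuronal value is therefore f(C − N). It matters when appreciable foreign RNA remains, and it can imitate regulation when f differs between groups. Adult brain depletion sometimes produces this problem by letting endothelium or oligodendrocytes through. Performance varies among laboratories, which is why the decision rests on a local marker check.

For a marker confined to a contaminating cell type, N is about zero and M reduces to fC. Since PCR roughly doubles its product each cycle, define D = Ct(marker) − Ct(Map2). The relative signal remaining after separation is approximately

R = 2^−(D after − D before).

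Here, every non-neuronal marker nearly vanishes while Map2 stays strong, under both lighting schedules and in our own hands. R is small throughout. That supplies no percentage purity, but it is exactly the enrichment needed to use the cocktail alone. Further beads would add handling with little left to remove. The RNA also clears the roughly 100 ng level below which low-input libraries would be needed.

The ordinary procedure follows.

1. Collect animals at matched circadian times, including both schedules in each processing batch.
2. Dissociate and deplete with the existing protocol, keeping the flow-through and washes.
3. Extract RNA and record its amount and integrity as usual.
4. Prepare one standard library per mouse, using the same kit throughout.
5. Sequence, count reads per gene and normalise for library size.
6. Fit batch and day length, control the false discovery rate, and report the day-length coefficients as the log fold changes in the enriched neurons.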